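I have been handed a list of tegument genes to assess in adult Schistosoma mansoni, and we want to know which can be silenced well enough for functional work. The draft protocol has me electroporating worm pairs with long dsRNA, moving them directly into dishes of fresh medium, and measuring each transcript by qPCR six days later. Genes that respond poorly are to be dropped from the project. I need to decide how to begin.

A quick pass could label genes resistant when delivery is at fault. In newly transformed schistosomula, pulsing and washing only halves tegument transcripts, while soaking removes over three quarters. I cannot assume that adults behave alike, and results vary across labs too. I will therefore compare the draft protocol with six days in 30 µg/ml dsRNA, both with and without a pulse, using irrelevant-dsRNA controls and qPCR in two batches. If soaking alone is sufficient and at least as strong, I will use it. Every gene stays on the list until I have chosen the delivery method.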